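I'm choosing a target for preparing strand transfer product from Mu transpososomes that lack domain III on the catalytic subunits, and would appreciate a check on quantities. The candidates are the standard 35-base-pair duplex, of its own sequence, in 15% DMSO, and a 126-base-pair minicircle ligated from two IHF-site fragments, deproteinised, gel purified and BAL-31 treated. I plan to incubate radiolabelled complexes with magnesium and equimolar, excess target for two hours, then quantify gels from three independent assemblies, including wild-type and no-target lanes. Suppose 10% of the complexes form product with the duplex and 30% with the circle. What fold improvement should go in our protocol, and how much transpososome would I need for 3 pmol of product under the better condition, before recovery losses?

I start with what the standard duplex asks of the enzyme. A short linear target works when the transpososome can capture and bend it, and domain III helps with that. These truncated complexes have lost some of that help, so a 126-base-pair circle, which is already strongly curved, is a sensible substitute. Deproteinisation removes IHF, while gel purification and BAL-31 deplete linear and nicked species, so I can reasonably treat the target as closed circles.

I do wonder whether sequence explains some of the gain. The circle contains different sequences and, at equal molarity, 3.6 times as many base pairs. Mu has target preferences, so these differences could contribute appreciably to a threefold effect, and the DMSO in the duplex condition is another variable. That would matter if I were assigning the improvement to bending, for which I would want the linearised circle in matched buffer. Here I am choosing between two preparative recipes, and the product is equally usable whichever feature raises its yield.

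I also check the denominator. The label is on the complexes and target is in excess, so the percentages describe conversion of the limiting material and can be scaled directly.

I would record a threefold improvement in two-hour product yield with the minicircle over the duplex in 15% DMSO (30% versus 10%). For 3 pmol of product, I need 3/0.30 = 10 pmol of transpososome before recovery losses, compared with 30 pmol using the duplex. I would keep the concentrations and target excess unchanged when scaling up.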